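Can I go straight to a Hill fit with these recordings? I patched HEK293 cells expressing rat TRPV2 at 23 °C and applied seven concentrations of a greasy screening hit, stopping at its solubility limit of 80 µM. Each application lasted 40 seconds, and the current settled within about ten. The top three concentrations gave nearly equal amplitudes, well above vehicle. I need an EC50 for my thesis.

Yes, you can. Trouble arises when a weak, poorly soluble agonist opens rat TRPV2 so slowly that applications end before steady state. That calls for one agonist-free heat ramp to about 60 °C, followed by dosing at 42 °C. Your currents settle within ten seconds, so heating is unnecessary, and your highest doses also define the maximum. Subtract the baseline and fit the plateau amplitudes at each voltage to I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Report the EC50 at 23 °C.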